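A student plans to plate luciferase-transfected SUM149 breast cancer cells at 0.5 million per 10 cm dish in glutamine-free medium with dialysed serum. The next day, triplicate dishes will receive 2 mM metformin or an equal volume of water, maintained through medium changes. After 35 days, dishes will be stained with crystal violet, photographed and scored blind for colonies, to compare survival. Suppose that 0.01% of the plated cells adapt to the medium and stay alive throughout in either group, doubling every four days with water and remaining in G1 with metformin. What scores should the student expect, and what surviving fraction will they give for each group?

Let's follow the survivors from plating to score. We start with 500,000 cells, and 0.01% gives us 50 living cells per dish in either group. With water, 35 days allows nearly nine doublings, so each founder becomes roughly 400 cells, well above the usual 50-cell threshold for a colony. With metformin, each founder stays in G1, so we finish with 50 scattered single cells.

Could we lose some during medium changes and staining? A few may detach, but gentle handling should leave most adherent cells in place, and 50 colonies on a 10 cm dish will rarely merge. Neither effect would change the comparison much.

The large loss comes when we photograph and score. An arrested cell takes up crystal violet, but even an enlarged one is at most a speck in a whole-dish photograph, and nobody would score it as a colony. This step discards every metformin survivor while keeping nearly every control founder.

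We should therefore expect about 50 colonies per water dish and none with metformin. These give apparent surviving fractions of 0.01% and zero, or 100% and 0% relative to control, although the true fraction of founders surviving is 0.01% in both. The assay shows that metformin prevents colony growth, but cannot show that it kills. To measure survival, we should scan parallel dishes microscopically with a viability stain before fixation, counting each living single cell or colony as one founder. We can also wash out metformin and allow several weeks of regrowth to see whether the arrest reverses.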